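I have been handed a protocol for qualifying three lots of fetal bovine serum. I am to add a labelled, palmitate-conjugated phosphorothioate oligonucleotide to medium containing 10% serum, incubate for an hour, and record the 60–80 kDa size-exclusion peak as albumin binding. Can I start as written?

The only evidence of identity is size, in a crowded mixture. Components that travel together get counted as the best-known one, much as a nuclease-opened circular plasmid disappears into the band of an equally long linear one. I might overstate albumin binding and pass lots as equivalent when their carriers differ.

In mouse plasma, this sort of conjugate can keep its 60–80 kDa position with albumin absent, perhaps on histidine-rich glycoprotein, which grips the oligonucleotide itself. I don't know whether bovine serum behaves similarly.

So I will first rank bovine albumin, that glycoprotein, transferrin and lipoproteins by concentration in the medium divided by measured Kd. Then I will deplete and restore the leading candidates in one lot. Until then, I will record the peak by size only.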